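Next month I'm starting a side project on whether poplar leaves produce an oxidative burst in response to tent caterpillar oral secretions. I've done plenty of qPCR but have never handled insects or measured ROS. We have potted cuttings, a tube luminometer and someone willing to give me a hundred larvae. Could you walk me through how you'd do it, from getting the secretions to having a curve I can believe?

I'd use a luminol leaf disc assay, and get it working with flg22 before the larvae arrive.

Feed fourth or fifth instars on your poplar for three days. Wearing gloves, since the hairs can irritate, squeeze each gently behind the head and pipette the droplet into a tube on ice. Expect a few microlitres each, and recollect every other day. Make three independent pools, spin them and freeze aliquots at −80°C.

Punch 4 mm discs from young, fully expanded leaves and float them on water overnight so the wound response fades. Put three in a tube with 200 µl of 100 µM luminol and 20 µg/ml horseradish peroxidase. Read a five-minute baseline, add secretion, then read every minute for 40 minutes, and at one, three and five hours in case the response is slow. Try final dilutions of 1:20, 1:100 and 1:500. Staggered starts let you rotate about four tubes by hand.

Include water, 1 µM flg22, secretion without tissue, and flg22 plus secretion. Before these runs, test whether your secretion dims the signal from 10 µM hydrogen peroxide without tissue, because some caterpillar secretions quench luminol even when very dilute and can hide a real burst. If it does, dialyse it against cold water overnight (3.5 kDa cut-off), recheck the retained fraction and try it at about 1:100. Dialysis can also remove small elicitors, so a flat trace afterwards only rules on the larger molecules.

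I'd believe a rise and fall above the water control that repeats across six plants and three days. Compare integrated signals, counting plants as the replicates.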